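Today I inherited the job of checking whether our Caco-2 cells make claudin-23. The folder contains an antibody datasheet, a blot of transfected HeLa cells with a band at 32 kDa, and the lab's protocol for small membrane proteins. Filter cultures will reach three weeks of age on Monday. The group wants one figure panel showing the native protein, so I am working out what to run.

My first thought is to look level with the HeLa band, but that only tells me where the protein runs without other claudins around. In colonic cells it can run near 130 kDa, probably as an oligomer that survives SDS. A protocol tuned for small proteins could lose it, and I would wrongly report it absent.

I will therefore use a gradient gel, transfer 15 to 250 kDa, and image the membrane uncut. I will anticipate 130 kDa and mark 32 kDa as the monomer reference. The high value comes from just one line and antibody, so Caco-2 needs its own check.

That means setting up more cultures, with a non-silencing control and two independent knockdowns. They must be equally confluent and differentiated, since expression rises with maturation. I will accept any band that falls with both knockdowns and check that junctional staining fades too.

If the band is high, my legend will call it knockdown-sensitive and consistent with an SDS-stable oligomer. I will also give its mass and my lysis, reduction and heating conditions.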